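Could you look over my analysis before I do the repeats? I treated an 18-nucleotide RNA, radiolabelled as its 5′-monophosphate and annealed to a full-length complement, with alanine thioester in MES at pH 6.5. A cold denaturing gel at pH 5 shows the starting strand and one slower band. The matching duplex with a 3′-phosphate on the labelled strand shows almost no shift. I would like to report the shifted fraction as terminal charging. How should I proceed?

Your reading is sound, and you can quantify the gel as planned.

A 5′-monophosphate causes trouble when it sits on the same ribose as the reacting diol, as in AMP. There it strongly suppresses thioester aminoacylation, probably by raising the diol's pKa, which makes plain adenosine the better small model. Your monoester is at the opposite end of an 18-nucleotide strand. The reacting residue carries RNA's normal phosphodiester, so you can keep the label and apply no correction.

Subtract the background from both bands in an unsaturated image, then calculate shifted/(shifted + unshifted). Repeat with independent reactions sampled at the same time, and report the mean and spread. Keep the gels cold and acidic so that the ester survives.

Annealing suppresses reaction at internal 2′-hydroxyls, and your nearly blank control supports assigning the band to the terminus. Labs have had mixed outcomes with this chemistry, so check that control in every repeat. Report the value for this particular duplex, since overhangs or folds can change it.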